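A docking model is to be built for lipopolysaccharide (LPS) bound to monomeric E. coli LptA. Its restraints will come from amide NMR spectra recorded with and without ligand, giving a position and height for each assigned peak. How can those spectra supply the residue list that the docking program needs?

Restraints require peaks that move yet remain visible.

Movement requires detectable binding. Rough LPS may give none, even with detergent, whereas purified smooth LPS shifts LptA peaks slightly at 0.8 mg/mL. Hence choose smooth. Dispersal and chemistry remain candidate explanations, although finer aggregates need not mean more monomer.

Visibility requires retained intensity. Some sugar- or membrane-binding proteins lose signals broadly, defining only a domain, and reducing the dose may not help. Hence start near 0.1 mg/mL and calculate I/I₀, current over LPS-free height, before each increase.

If ratios hold through 0.8 mg/mL, restrain clustered residues shifting beyond two standard deviations.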